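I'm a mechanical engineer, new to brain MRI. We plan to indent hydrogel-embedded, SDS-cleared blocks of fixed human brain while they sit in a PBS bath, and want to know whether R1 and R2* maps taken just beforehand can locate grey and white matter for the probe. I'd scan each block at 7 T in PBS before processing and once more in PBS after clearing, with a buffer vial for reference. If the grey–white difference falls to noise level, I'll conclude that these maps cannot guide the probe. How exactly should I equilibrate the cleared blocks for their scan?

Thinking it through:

Grey and white matter differ in R1 and R2* largely because of myelin and iron. SDS removes much of the lipid, so the contrast may well collapse. The task of equilibration is to ensure that any collapse reflects the block as it will be indented.

Refractive index matching media could alter relaxation and obscure contrast, but none is planned, and both scanning and indentation take place in PBS. Fixation and the hydrogel also affect relaxation, but they are permanent features of the specimen, so they cannot invalidate a practical test of whether the maps can guide the probe. Swelling could shift boundaries, although the second scan captures the new geometry once the size has settled.

That leaves residual SDS and clearing buffer, which ordinary washing should handle. Detergent leaves more slowly than salts and precipitates in the cold, so washing should begin warm. Diffusion time grows with the square of thickness, meaning that a block twice as thick needs about four times as long.

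For a block around 5 mm thick, a reasonable starting schedule is two to three days at 37 °C in PBS with 0.1% Triton X-100, followed by three days in plain PBS at room temperature. Use about fifty block volumes with gentle rocking, and change the solution twice daily. These times are estimates, so continue until the dimensions are stable on successive days. Mount the block in fresh, degassed PBS without trapped bubbles, which distort R2*, and let it and the reference vial reach the temperature used for the first scan.

Standard PBS equilibration is very likely sufficient, and the comparison can proceed as designed. If the difference is clear before processing and at noise level afterward, it is fair to conclude that these maps, acquired this way, cannot guide the probe.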